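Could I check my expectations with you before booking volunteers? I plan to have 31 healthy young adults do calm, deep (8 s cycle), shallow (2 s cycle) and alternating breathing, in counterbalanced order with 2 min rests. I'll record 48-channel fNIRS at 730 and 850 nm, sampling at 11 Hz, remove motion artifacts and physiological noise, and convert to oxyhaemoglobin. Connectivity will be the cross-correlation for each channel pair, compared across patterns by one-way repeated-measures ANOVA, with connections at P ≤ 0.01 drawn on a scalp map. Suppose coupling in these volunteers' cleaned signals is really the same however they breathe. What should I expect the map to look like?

Let me count the tests first. With 48 channels you have 48 × 47 / 2 = 1,128 pairs, each getting its own ANOVA. If coupling is the same under all four patterns, each test still has about a 1% chance of reaching P ≤ 0.01, so on average about 11 will pass.

Does anything in the design bring that down? Counterbalancing deals with order effects, and cleaning deals with artifacts, but neither changes the false positive rate of a valid test. Having 31 volunteers helps you detect real differences, while leaving that 1% where it is.

The tests aren't independent, since pairs share channels and neighbouring channels see overlapping tissue. That leaves the average at about 11 but makes the count more variable, so you could get a handful or a few dozen. It also makes false hits cluster. One channel that happens to differ between conditions can sprout several lines and look like a hub.

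I would therefore fix a correction before booking anyone. You could control the false discovery rate across all 1,128 pairs, or shuffle condition labels within each volunteer and take your threshold from the largest F in each shuffle. Either should leave the map blank about 95% of the time under your supposition, if set at 5%.

As planned, expect a map with roughly 11 connections, quite possibly arranged like a convincing network, and every one a false positive.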